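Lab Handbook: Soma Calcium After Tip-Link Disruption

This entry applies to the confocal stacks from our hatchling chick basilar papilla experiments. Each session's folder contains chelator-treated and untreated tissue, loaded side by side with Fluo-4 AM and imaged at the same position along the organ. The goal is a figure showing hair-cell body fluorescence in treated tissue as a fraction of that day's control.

1. Reslice cells lengthwise and locate the bright apical puncta. These seem to be dye held in organelles, and they survive both transduction loss and our short room-temperature loading.
2. Box only the lower half of the soma, ending just inside the base, because including the top understates the decrease.
3. If puncta intrude, lower the upper edge in all groups, so the comparison remains fair.
4. Divide mean box intensity by the day's control mean to normalize loading. Anticipate about half. If only the bundles dim, recheck your boxes for puncta.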